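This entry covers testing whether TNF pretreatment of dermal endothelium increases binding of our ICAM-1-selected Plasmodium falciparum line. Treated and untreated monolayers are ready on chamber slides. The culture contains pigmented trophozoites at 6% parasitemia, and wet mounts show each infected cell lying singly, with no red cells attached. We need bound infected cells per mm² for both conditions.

1. Use the standard short assay. Overnight coculture from rings is meant for rosetting lines, whose attached red cells probably obstruct contact with endothelium. These trophozoites lie singly, so their surfaces are exposed.
2. Add trophozoites for one hour at 37°C, since they already express their adhesin.
3. Wash all slides identically to keep the comparison fair, then fix, stain and divide counts by the area examined.
4. Include a nonbinding line to check background. Reports on starting stage are mixed across laboratories, so compare both stages yourself if rosettes ever appear.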